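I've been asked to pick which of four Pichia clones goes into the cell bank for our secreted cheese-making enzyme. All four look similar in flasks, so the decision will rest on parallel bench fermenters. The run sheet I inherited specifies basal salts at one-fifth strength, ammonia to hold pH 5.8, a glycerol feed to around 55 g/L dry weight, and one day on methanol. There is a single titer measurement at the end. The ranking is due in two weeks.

The natural move is to follow the sheet and bank the clone with the highest final titer. But that could just select whichever vessel was last to start degrading its product.

With a fifth of the phosphoric acid to neutralize, I get only about 70 mM ammonium, enough for 12 g/L of cells. I can't count on a pH loop to replenish it. Proteolysis in this medium can be sudden and total, so my best secretor might read as zero.

I'll therefore give every vessel 5 g/L ammonium chloride before titrating with ammonia and inoculating. Checking daily and reacting would be too slow.

From the glycerol feed on, I'll sample every three hours, measure ammonium, and add more if it is sliding toward depletion. Reducing gels will reveal any band that comes and goes. They are also my check on the dose, which has thin evidence behind it. If breakdown persists with ammonium to spare, I'll try less biomass and a briefer induction. Then I'll rank the clones by intact enzyme at comparable biomass.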